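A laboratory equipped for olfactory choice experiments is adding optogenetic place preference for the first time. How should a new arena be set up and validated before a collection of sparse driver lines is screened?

Build a four-quadrant arena for CsChrimson, and screen only once it gives no preference in darkness and reproducible responses with known drivers. A good starting design is a circular chamber 10 cm across and 3 mm high, above a diffuser and independently switched 617 to 630 nm LEDs, with baffles and a heat sink. Film under 850 nm light through a long-pass filter, inside a dark box. An existing four-field olfactometer can often be converted, provided it is thoroughly cleaned of odor. Single-fly corridors are better when flies are scarce or individual decisions matter.

Check the hardware first. Measure irradiance at floor level, match quadrants to within about 10%, and confirm that lit and dark areas stay within about 0.5°C through a full session. An infrared indicator in the camera's view, wired to the stimulus, makes timing and quadrant assignment easy to verify.

Rear flies in darkness and give adults 0.4 mM all-trans-retinal for three days. Test groups of about 20, of one sex and three to seven days old, at 25°C without anesthesia at loading. After a minute or two of settling, light two opposite quadrants for 30 seconds, rest for 30, then light the other pair. Score lit minus unlit flies over the total during the last ten seconds of each period, averaging the two for one value per group.

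Validate with Gr66a-GAL4 for avoidance, a sugar receptor driver such as Gr64f-GAL4 in starved flies for attraction, a matching empty driver crossed to the effector, and no-retinal siblings. For split lines, that means empty split-GAL4, which can be attracted to red light even when empty GAL4 is not. Measure this with your own stocks and light settings, since the offset may differ or be absent. Try roughly 5 to 50 µW/mm² and choose the intensity that best separates positives from their matched controls. Include a known sparse driver, because strong sensory lines can understate the light needed. If positives fail, check retinal and irradiance first. If negatives respond, check heat and visible brightness, but a modest, stable preference is a workable baseline.

Repeat on three days with independent crosses, and use that variance to set replication, typically four to six groups for a first pass. During screening, run controls daily and test each line against the matched empty driver rather than zero. If controls prefer the light, a line scoring zero may be driving avoidance. Retest hits from fresh crosses and inspect walking speed, since flies that simply stop in the light can look attracted to it.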